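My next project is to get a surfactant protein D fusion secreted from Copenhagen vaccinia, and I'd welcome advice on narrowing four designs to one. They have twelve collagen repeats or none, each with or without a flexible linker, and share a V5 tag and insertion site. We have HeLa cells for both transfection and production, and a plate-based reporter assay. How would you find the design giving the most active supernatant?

You can compare these at two stages, as prototypes or as finished producers. Early comparisons are convenient, but they assume that finishing affects every candidate's yield alike. Where it doesn't, a more potent molecule can lose to a more plentiful one.

Your prototypes would be plasmids transfected into infected cells. Stopping there risks overrating the twelve-repeat pair, because such fusions can win that screen and then both be poorly expressed from the viral genome. The collagen-free design with a linker can finish far ahead, although cassettes and cells are unchanged. Why remains unknown, and with evidence from just one fusion partner, you need to measure your own.

Transfect all four and save the supernatants. Then start two viruses together, one with the better collagen design and one with the better collagen-free design, probably the linker version. Sequence and titre the stocks, infect HeLa cells at one multiplicity, and harvest simultaneously. Dilute the new and saved supernatants to a fixed, unsaturated reporter signal, and check secretion on a reducing V5 blot. Take forward the recombinant that repeatedly gives more activity per volume, even if it lost as a plasmid.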